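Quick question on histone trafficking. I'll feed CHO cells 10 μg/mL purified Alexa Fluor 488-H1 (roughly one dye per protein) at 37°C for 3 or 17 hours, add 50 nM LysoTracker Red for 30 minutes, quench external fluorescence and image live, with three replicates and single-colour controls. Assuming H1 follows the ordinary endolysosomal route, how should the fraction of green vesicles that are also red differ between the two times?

The fraction of green vesicles that are also red should be higher at 17 hours, although it should already be substantial at 3 hours.

Endocytosed material reaches early endosomes within minutes and acidic late endosomes and lysosomes within roughly 30 minutes to two hours. At 3 hours you should therefore see plenty of double-positive vesicles alongside green-only ones holding recently internalised H1. By 17 hours, much more label will have accumulated in the late compartments, while the early pool stays about the same size. With continuous feeding, some green-only vesicles will remain, so the fraction should level off below 100%.

Could lysosomes erase the green signal and reverse the trend? That is unlikely, because Alexa Fluor 488 stays bright at lysosomal pH, and its charged fragments tend to remain trapped after the protein is digested. Late green signal thus marks where H1 was delivered, whether or not it is still intact. Expect most green vesicles to be red at 17 hours, with only a modest rise if delivery is already near steady state at 3 hours.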